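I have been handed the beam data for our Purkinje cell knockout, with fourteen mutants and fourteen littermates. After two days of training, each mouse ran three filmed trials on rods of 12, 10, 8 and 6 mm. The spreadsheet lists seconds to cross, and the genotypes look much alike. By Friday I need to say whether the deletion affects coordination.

So far I can say only that speed did not detectably differ. A mildly impaired mouse can sometimes crawl across as quickly as its littermate walks, so I need the videos.

With genotypes hidden, I will label every trial under rules written beforehand. Belly clear and paws on top means walk. Belly dragging or paws clasping the sides means crawl. A fall, jump or rescue means fail. Walking success is walks divided by all attempts, failures included.

For each rod, I will count the mice that walked at least two of three trials and compare genotypes by Fisher's exact test at 0.05/4 = 0.0125. All four rods matter, since a difference might emerge only at the middle sizes or only at the thinnest.

Then I can report times and slips by style, remembering that clasping might leave fewer chances to slip. Extra crawling would call for weight and wire hang checks, followed by an independent gait task.

The evidence for this masking comes from one line, and labs disagree, so I will compare our crawled and walked times on the same rod.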